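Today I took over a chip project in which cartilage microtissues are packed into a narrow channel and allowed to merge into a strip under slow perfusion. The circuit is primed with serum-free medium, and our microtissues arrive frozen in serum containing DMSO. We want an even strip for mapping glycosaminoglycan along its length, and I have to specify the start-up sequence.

Ordinarily I would load the thawed tissue and flush, but that strips protein along with DMSO. Surface cells can die, presumably from oncotic shock, leaving persistent glycosaminoglycan-poor junctions and a paler strip despite good overall viability. I will clear DMSO off-chip first, using 10 mL of warm, DMSO-free 90% serum medium per 1 mL vial. Five-minute soaks at 50% and 10% serum will precede the serum-free wash and loading. Since evidence is limited, I will check surface survival and junction staining against directly flushed and unfrozen tissue.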